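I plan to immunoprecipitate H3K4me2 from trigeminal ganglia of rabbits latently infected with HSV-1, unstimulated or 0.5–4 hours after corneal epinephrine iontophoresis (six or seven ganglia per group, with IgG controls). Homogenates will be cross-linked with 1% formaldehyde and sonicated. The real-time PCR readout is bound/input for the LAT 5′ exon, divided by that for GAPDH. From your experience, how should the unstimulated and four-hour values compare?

Bound/input measures the fraction of copies of a sequence that come down with the antibody, so your readout reflects H3K4me2 per viral genome. Dividing by GAPDH then corrects for differences in precipitation efficiency. H3K4me2 accompanies transcriptionally permissive chromatin, and during latency the LAT region is the main active part of an otherwise largely silenced genome. It should therefore start out enriched, well above IgG.

Could a loss of viral genomes after stimulation look like loss of the mark? If half the genomes disappeared, bound and input would both halve, leaving the ratio unchanged. To lower it, the marked genomes would have to be removed selectively and in large numbers within four hours. Only a small minority of latently infected neurons reactivate, and that is too soon for substantial cell clearance or much viral DNA replication. So genome number shouldn't affect the interpretation.

That leaves the chromatin response itself. Reactivation stimuli tend to reduce LAT RNA and shift its regulatory region towards a less permissive state, while immediate-early promoters become more permissive. I'd therefore expect the four-hour value to be lower than the unstimulated one, assuming your strain reactivates efficiently with epinephrine. I'm more confident of the direction than the size, and with six or seven ganglia per group, a small change could be hard to resolve. A clear decline would mean less H3K4me2 at the LAT 5′ exon per genome.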